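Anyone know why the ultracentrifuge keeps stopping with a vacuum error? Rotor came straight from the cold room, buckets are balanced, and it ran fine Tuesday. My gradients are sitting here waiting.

My bet is condensation from the cold rotor. Water evaporating in the chamber stops the vacuum from pulling down in time. Balance problems would give a different error.

Stand your gradients upright in the cold, then dry the rotor, buckets and chamber with lint-free wipes, letting any frost melt first. Wipe the door O-ring too, and check for hairs or nicks. Run the vacuum with the chamber empty for 15 to 30 minutes, set to about 25°C to drive off moisture.

That doubles as your test. If it pulls down normally when empty, cool it under vacuum, load the dried rotor quickly and restart. If the error returns only when loaded, suspect a leaking bucket. Look for lost volume or liquid outside the tubes, check the bucket O-rings, grease them lightly and rebalance before retrying.

If it fails even when dry and empty, reseat the door O-ring with a thin film of vacuum grease. After that, suspect the pump or its oil. Wet oil may recover with a few hours of pumping, but otherwise call service with the error code.

In that case, borrow another centrifuge rated for your rotor. Sucrose gradients generally tolerate a couple of hours in the cold, though steps will soften. Next time, chill the rotor in a sealed bag and unwrap it just before loading.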